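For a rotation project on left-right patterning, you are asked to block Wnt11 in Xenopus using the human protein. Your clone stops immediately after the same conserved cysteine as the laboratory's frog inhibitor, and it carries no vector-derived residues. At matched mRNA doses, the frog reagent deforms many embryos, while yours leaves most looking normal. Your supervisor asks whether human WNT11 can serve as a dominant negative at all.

Question 1. Does the mild phenotype rule out a useful human inhibitor?

Answer. No, it tests only one endpoint. Even a clean ending at the conserved cysteine can yield a protein that accumulates poorly. Orthologs can prefer different cuts, and removing another 12 residues makes human WNT11 more potent while making frog Wnt11b less so.

Question 2. What should you make and measure next?

Answer. Prepare stops after residues 271 and 283, plus neighbors if possible. Inject siblings dorsally with equal mRNA amounts, including full-length WNT11 and frog inhibitor groups. Probe an epitope common to the human proteins, divide each band by its loading control, and compare with full length. Expect 271 to accumulate better, but verify this, because the evidence covers few endpoints.

Question 3. How will you recognize the best construct?

Answer. It combines ample protein with more embryos lacking pitx2c. Keep left, right, bilateral and absent staining separate, because bilateral staining points toward excess activity. Counting deformed embryos cannot tell these effects apart. Reduced nodal1 in the left-right organizer and rescue by wild-type ligand would strengthen the case.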